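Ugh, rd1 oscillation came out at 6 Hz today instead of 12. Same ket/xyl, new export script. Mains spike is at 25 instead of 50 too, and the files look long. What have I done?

Your new script has almost certainly stretched the time axis by a factor of two. Mains is still 50 Hz, so every frequency has been halved and your oscillation is really at 12 Hz.

Most likely, the script writes or assumes half the true sampling rate, such as 1 kHz for data acquired at 2 kHz. Otherwise, it may be doubling the samples, either by interleaving two channels into one column or by duplicating or upsampling points without updating the rate.

Compare the number of samples per channel in one raw file and its export. If they match, only the rate is wrong, so have the script read it from the original header. If the export has twice as many, zoom in. Alternating values suggest interleaved channels, identical pairs mean duplication, and a smooth trace suggests upsampling. Fix the reshaping or resampling step accordingly.

Then re-export from the originals and rerun any filtering, since cutoffs calculated from the wrong rate will also have been wrong. Check that mains is back at 50 Hz and the duration matches your notes. If the bug is elusive, use the old script for now.

You shouldn't need to repeat the experiment, but do recheck anything else that went through the new script.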